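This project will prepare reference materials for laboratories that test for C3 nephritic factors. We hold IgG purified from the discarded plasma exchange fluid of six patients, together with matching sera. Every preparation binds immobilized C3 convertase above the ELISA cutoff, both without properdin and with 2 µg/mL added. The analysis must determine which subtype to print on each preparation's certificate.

Certificates will be based on function, because inhibited antibodies can remain ELISA-positive at low properdin concentrations and pass as independent.

**Primary analysis.** We will run two-step rabbit erythrocyte time courses on matching sera, mixed equally with normal serum, with and without properdin blockade. Once control lysis reaches background, mean sample lysis will be divided by the matching pool's mean. Each condition's cutoff will be the healthy donor mean ratio plus three standard deviations, after outlier review. Stabilization in both conditions will define independence, only with properdin dependence, and only without it inhibition. Each IgG will be confirmed in normal and properdin-depleted serum by comparing magnitudes, since purified inhibited antibodies can retain weak activity in normal serum.

**Supporting analysis.** ELISA convertases will be assembled with 0, 0.5, 1, 2, 4, 8 and 16 µg/mL properdin. We will subtract C3b-only signals, normalize to zero properdin and fit three-parameter logistic curves. Half-maximal inhibitory concentrations and confidence intervals will be compared with functionally typed IgG. No validated thresholds exist, so function will settle ambiguous results.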